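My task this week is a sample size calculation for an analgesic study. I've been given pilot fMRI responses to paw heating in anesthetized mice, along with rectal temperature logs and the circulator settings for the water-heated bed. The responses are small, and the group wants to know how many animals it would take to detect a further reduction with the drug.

I can't trust that effect size yet. Maintaining core temperature through the floor alone can put belly contact at a noxious 44–47 °C while the back sits near 35 °C. That might blunt paw responses, although the fMRI effect is untested. I'll recreate the pilot's bed, coil and water settings and measure skin contact over the pipes with a probe calibrated in the magnet. Above about 39 °C, I'll request an enclosure near 36 °C, recheck the skin and base the calculation on a fresh pilot. Until then, my estimate is provisional.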